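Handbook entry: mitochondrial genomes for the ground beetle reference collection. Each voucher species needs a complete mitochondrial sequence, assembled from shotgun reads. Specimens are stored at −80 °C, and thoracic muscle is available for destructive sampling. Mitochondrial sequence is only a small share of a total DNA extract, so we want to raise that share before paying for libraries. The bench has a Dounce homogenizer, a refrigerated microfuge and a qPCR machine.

The natural first attempt is to clear nuclei at 1,000 × g and extract the next pellet. In moth thorax, however, much nuclear DNA survives that spin, and a following 6,000 × g pellet is no richer in mitochondrial DNA than whole tissue. That evidence covers one species, so calibrate for beetles. Spin for 10 minutes at 4 °C throughout.

1. Homogenize in 1 mL of cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8. Reserve some as your baseline.
2. Spin at 1,000 × g to remove cuticle.
3. Divide the supernatant among spins at 2,000, 4,000, 6,000 and 8,000 × g. Too little force leaves nuclear material suspended, while too much also removes mitochondria.
4. **Keep each supernatant** and spin it at 13,000 × g to collect mitochondria.
5. Assay the baseline, intermediate pellets and final pellets by qPCR to locate the enrichment. With ΔCt = Ct(single-copy nuclear) − Ct(mitochondrial), enrichment is 2^(ΔCt of pellet − ΔCt of baseline).
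6. Adopt the force giving the richest final pellet with enough DNA for a library. Sequence a pilot, because qPCR can overstate the gain.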